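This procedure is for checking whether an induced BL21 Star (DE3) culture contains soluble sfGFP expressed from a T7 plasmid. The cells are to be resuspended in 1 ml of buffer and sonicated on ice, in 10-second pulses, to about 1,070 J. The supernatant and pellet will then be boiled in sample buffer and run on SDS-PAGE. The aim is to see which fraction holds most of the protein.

When lysate sonicated this hard is meant for cell-free protein synthesis, it benefits from run-off, an hour at 37°C followed by another spin. Here the cells make the protein before lysis and the fractions are boiled, so the lysate's ability to translate is irrelevant.

1. Keep the tube on ice during and between pulses, because heating can aggregate protein and shift it into the pellet.
2. Set aside a little whole lysate, which shows the total amount present.
3. Centrifuge the rest in the cold and collect the supernatant, which is the soluble fraction.
4. Resuspend the pellet in the same volume of buffer, so that the fractions can be compared directly.
5. Add sample buffer and boil promptly, to denature the proteins and limit proteolysis.
6. Load equal volumes beside a size marker and an uninduced control, which help identify the sfGFP band.

Go ahead without a warm incubation, and judge solubility from how that band divides between supernatant and pellet.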